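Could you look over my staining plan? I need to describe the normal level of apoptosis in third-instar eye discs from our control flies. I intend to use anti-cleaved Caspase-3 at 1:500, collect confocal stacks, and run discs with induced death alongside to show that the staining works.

Add anti-cleaved Dcp-1 at 1:200 on separate sibling discs. Caspase-3 can pass your positive control yet miss baseline death, whereas Dcp-1 can show a band just ahead of the furrow. This advantage is a visual impression, and labs disagree about the band, so look in your own stock.

Measure the positive fraction anterior to the furrow using one threshold and unchanged microscope settings. Accept the signal if reaper/hid/grim knockdown nearly abolishes it. If only the induced discs stain, write that these markers detected little apoptosis, without claiming that none occurs.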